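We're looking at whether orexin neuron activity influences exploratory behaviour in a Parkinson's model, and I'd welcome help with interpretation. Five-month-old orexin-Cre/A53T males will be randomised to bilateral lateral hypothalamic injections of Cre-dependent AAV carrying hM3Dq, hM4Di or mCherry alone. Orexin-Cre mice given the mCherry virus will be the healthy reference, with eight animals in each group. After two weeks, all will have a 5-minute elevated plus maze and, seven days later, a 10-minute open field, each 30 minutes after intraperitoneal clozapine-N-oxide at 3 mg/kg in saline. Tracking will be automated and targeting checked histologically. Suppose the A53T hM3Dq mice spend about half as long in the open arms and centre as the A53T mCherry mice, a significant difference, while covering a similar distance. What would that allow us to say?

Clozapine-N-oxide can convert to clozapine, which can affect movement and anxiety-like behaviour. However, your A53T mCherry mice have the same genotype and receive the same dose, surgery and testing, so those effects are present on both sides of the comparison. To explain a halving, clozapine would have to act very differently in two randomised groups for reasons unrelated to the receptor, which is unlikely. Clozapine acting on hM3Dq itself still produces the intended activation.

Orexin activation could also change general activity and thereby distort zone times. That would require a substantial motor change, and the similar distances argue against one, as does agreement between two different tests.

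With targeting confirmed, you could say that acute chemogenetic activation of orexin neurons reduces exploration of exposed areas in these A53T males, consistent with increased anxiety-like behaviour or reduced risk-taking, without a gross locomotor change. Your healthy reference tells you how to describe the direction: if A53T mCherry mice spend unusually long in exposed areas, activation shifts them towards normal, whereas otherwise it adds avoidance. An opposite effect with hM4Di would support a role for ongoing orexin neuron activity. The result would not establish that the effect is specific to A53T mice or mediated by orexin peptide rather than co-transmitters.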